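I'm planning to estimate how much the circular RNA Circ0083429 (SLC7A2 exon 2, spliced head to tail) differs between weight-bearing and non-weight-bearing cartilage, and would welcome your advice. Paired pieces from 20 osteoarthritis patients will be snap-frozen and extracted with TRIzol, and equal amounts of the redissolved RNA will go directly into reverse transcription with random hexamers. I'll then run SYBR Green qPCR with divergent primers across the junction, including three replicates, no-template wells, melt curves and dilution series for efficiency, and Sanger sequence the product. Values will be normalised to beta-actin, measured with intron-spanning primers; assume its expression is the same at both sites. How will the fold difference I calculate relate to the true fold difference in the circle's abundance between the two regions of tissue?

With no DNase step, a little genomic DNA will probably reach your qPCR, so the question is whether divergent primers could amplify it. On the normal gene they point away from each other and give no exponential product. A tandem duplication of exon 2 could make them face each other, but such a duplication would be rare and would ordinarily carry flanking intron sequence between the copies. Any product would then be longer, usually far too long for a short qPCR extension, and would lack the exact join between the end and the start of the exon. Your melt curves and Sanger sequence would distinguish it from the back-splice product, so carried-over DNA is not a realistic source of false circle signal here.

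Your calculated fold difference should therefore be a good estimate of the true one. Random hexamers prime the circle without needing a poly(A) tail, and any consistent difference in how well the circle and beta-actin are reverse transcribed applies to both regions and cancels in the ratio. With beta-actin stable, normalisation also corrects for small differences in input.

Calculate an efficiency-corrected ratio of weight-bearing to non-weight-bearing cartilage for each patient, average the 20 log ratios, and back-transform to report the geometric mean with its confidence interval. Individual pairs will scatter through biological variation and qPCR noise, but the overall estimate should track the real difference in both direction and size.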